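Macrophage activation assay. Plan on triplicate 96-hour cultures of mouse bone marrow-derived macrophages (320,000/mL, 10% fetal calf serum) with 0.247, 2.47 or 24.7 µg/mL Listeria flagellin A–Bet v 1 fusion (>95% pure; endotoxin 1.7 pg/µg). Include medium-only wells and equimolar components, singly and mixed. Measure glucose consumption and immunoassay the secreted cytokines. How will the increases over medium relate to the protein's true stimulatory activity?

Comparing treated wells with medium works for clean, defined stimuli, because it assumes that the named ingredient is the only active thing added. A recombinant protein can break that assumption by carrying endotoxin, to which macrophages in serum are very sensitive. Your three doses bring about 0.4, 4 and 42 pg/mL. The lower two are negligible, and the highest is around the threshold for a weak response, well below the ng/mL levels normally used for strong activation. To explain a large effect, particularly at the middle dose, the endotoxin measurement would have to be a substantial underestimate. Your separate components have their own impurities, so a 42 pg/mL LPS well is the direct way to bound this contribution.

The endpoint also assumes that the cultures have room to respond over four days. At a rough uptake of 0.1 to 0.3 pmol per cell per hour, 320,000 cells/mL would consume about 3 to 9 mM glucose, compared with 11 mM in RPMI or 25 mM in high-glucose DMEM. That is a useful measuring range, although the strongest response could be compressed in RPMI, which the residual glucose will reveal. Cytokines likewise reflect net accumulation rather than peak secretion. These limits could flatten the top of the dose response, but are unlikely to erase or invent it. Nothing about this fusion suggests interference with glucose chemistry or mouse cytokine immunoassays.

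The increases over medium should therefore be a fair reflection of the protein's own cumulative stimulatory activity, with at most a small endotoxin contribution at the top dose. You can read dose-dependent rises in glucose consumption and cytokines as real activation, and an excess over the equimolar mixture as an effect of joining the components, including any resulting change in assembly or uptake.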